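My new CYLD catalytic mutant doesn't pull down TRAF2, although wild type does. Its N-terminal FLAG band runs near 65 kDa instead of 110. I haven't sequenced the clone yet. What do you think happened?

Your clone most likely picked up a premature stop codon or frameshift during mutagenesis. An N-terminal FLAG on a 65 kDa product means the protein ends at roughly residue 600, and CYLD's catalytic cysteine is residue 601. That points to an error at the mutagenesis site, such as a primer-derived deletion, a duplicated primer or an unintended stop.

Sequence the whole plasmid before doing more pulldowns, and check the primer design against the reading frame. If the design is right, sequence three or four other colonies, as one is probably correct. If all are faulty, repeat from verified wild type with fresh primers. Should the entire coding sequence prove intact, consider proteolysis, and compare both constructs in cells lysed directly in hot SDS sample buffer.

Don't conclude that TRAF2 binding requires catalytic activity. The mapped TRAF2 motif, around residues 453 to 457, should survive such a truncation, but the fragment could be poorly folded or less abundant, and it lacks essentially the whole USP domain. I would expect a full-length catalytic mutant to bind.

Once you have a clone running at 110 kDa, repeat the pulldown beside wild type and empty vector, and compare TRAF2 relative to the FLAG bait recovered.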